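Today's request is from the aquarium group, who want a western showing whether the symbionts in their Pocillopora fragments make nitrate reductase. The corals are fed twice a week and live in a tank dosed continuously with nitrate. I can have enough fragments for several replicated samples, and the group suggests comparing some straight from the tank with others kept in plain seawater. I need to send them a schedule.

Constant dosing worries me, because symbionts with a steady nitrate supply can use it while showing almost no enzyme on a blot. My best chance is to catch the brief rise when nitrate returns after a shortage.

I will ask them to stop feeding two weeks ahead. The fragments will then spend 24 hours in nitrogen-depleted seawater before I add 50 μM nitrate with the lights on. I will sample at zero, three and six hours and process promptly. Any band will probably be weak at three hours and fading by six, so an overnight incubation could miss it. Freshly isolated symbionts should give more signal. These conditions have been tried in few corals and far exceed reef nitrate levels, so I will pilot them on spare fragments.

Each gel needs purified plant enzyme and extract from a starved, nitrate-resupplied culture. I will normalize the background-corrected 110 kDa band to cytochrome f. Plain seawater can also produce a band, so I cannot treat it as a dependable negative control.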